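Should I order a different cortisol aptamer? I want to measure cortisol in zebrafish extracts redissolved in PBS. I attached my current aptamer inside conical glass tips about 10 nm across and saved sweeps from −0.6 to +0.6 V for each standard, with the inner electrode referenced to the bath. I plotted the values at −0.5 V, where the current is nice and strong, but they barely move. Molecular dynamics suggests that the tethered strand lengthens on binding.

Before ordering anything, replot your files at +0.5 V. Divide each current by the cortisol-free value at that voltage, subtract one, and graph the result against concentration. If your layer swells, this should climb.

Swelling does two things. It dilutes the DNA's fixed charge, which weakens rectification, so the strong current falls and the weak current rises. It probably also lets ions move through the DNA more easily, which lifts both. You plotted the side where a loss meets a gain and little is left over. On the weak side, you get two gains. A flat line at negative bias therefore cannot tell you that the aptamer has failed.

Next, calculate r = log10(|I(+0.5 V)|/|I(−0.5 V)|). A well-coated tip starts near −0.5, and swelling moves it toward zero. Run a scrambled strand too, which should stay unchanged. These checks matter because the explanation has only been examined for a couple of aptamers.

If all your standards give the same rise, try more dilute ones, since these sensors can saturate far below the solution Kd.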